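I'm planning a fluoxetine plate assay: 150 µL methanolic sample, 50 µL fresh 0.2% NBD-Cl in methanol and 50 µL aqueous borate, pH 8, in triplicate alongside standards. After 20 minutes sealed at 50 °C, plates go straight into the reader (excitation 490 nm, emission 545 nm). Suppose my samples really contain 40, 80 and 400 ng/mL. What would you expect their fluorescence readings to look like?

The intended reaction couples NBD-Cl to fluoxetine's secondary amine, giving a fluorescent adduct. On that basis alone, the three samples would give signals in the ratio 1:2:10. However, the borate does more than make the amine reactive. Warm, mildly alkaline water also hydrolyses NBD-Cl to NBD-OH, whose anion absorbs blue light and emits in the same region as the adduct. Nothing in this procedure suppresses that fluorescence before reading.

The quantities make this important. A 0.2% reagent solution is about 10 mM, giving 2 mM in the well, whereas the samples supply only about 0.08, 0.16 and 0.8 µM fluoxetine. Hydrolysis of just 1% of the reagent would give 20 µM NBD-OH, roughly 25 times the highest drug concentration and 250 times the lowest. Even a considerably weaker emitter would then rival or overwhelm the adduct. Fresh reagent does not prevent this, because the by-product forms during incubation. Blank subtraction removes its average contribution, but leaves its variation between wells.

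The handling adds to that variation. Wells enter the reader warm, cool unevenly and lose methanol if unsealed, while hydrolysis continues. These effects would ordinarily be modest, but a few percent of a large background can equal the entire signal from a dilute sample.

The readings will therefore probably be high and bunched near a bright reagent blank, far from 1:2:10. The 40 and 80 ng/mL samples are likely to be hard to distinguish from the blank or each other, and 400 ng/mL may show only a modest increase. The standards will suffer in the same way. The remedy is to cool the sealed plate and acidify every well before reading, for example with 50 µL of 0.1 M HCl, checking that this overcomes the borate and reaches about pH 2 or below. Acid stops the reaction and converts NBD-OH to its essentially nonfluorescent neutral form while sparing the adduct. Blank-corrected readings should then approach 1:2:10.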